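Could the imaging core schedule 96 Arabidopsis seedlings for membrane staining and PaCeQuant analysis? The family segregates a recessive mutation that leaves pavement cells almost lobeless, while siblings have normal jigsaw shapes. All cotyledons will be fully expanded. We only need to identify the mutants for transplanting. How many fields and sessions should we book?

Young cells can mimic a lobeless mutant, but full expansion takes care of that. I also considered that the program reports only cells it can outline, since omitting extreme cases shifts an average. Heart attack mortality looks lower, for instance, when records leave out emergency department deaths. PaCeQuant probably omits some highly lobed cells, which can conceal a modest gain in lobing. Your normal siblings may indeed read a little smoother, but a severe loss of lobes remains obvious, so you will pick the same plants.

We'll run the standard pipeline. Book four sessions of 24 seedlings, with two fields each. Rank plants by median circularity and transplant the distinctly high group, which should be about a quarter if the parent was a selfed heterozygote.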